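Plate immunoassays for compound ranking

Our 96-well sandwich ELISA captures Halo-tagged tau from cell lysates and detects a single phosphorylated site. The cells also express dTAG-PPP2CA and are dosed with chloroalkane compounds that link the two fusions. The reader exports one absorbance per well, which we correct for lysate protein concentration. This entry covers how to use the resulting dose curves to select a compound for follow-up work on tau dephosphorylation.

1. Run a total-tau ELISA on each lysate, using phosphorylation-insensitive antibodies. Halo-dTAG chloroalkanes can reduce the amount of target while leaving its phosphorylation unchanged, so the deepest phospho-curve may simply identify the strongest depleter.

2. Plot total tau per unit of lysate protein separately from phospho-tau divided by total tau. Correcting for bulk protein cannot reveal the loss of one fusion.

3. Dose active PPP2CA, inactive H118Q and tag-only lines at matched expression. Advance a compound only if it lowers the phospho-to-total ratio specifically with active enzyme. Tau loss across all three lines is compound-driven depletion.

4. If you find loss alone, rebuild tau with bromoTAG and try BDPIC, initially at 100 nM for two hours. This non-covalent bridge lets the same phosphatase work on TFEB where chloroalkanes fail, so the enzyme deserves a second chance.

5. Repeat steps 1 to 3 for the new pair. Behaviour with TFEB does not predict behaviour with tau, and the cause of depletion remains uncertain.

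6. Verify hits by co-immunoprecipitation and competition with 10- to 100-fold excess non-degrading tag ligand, because the effect should depend on bridging.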